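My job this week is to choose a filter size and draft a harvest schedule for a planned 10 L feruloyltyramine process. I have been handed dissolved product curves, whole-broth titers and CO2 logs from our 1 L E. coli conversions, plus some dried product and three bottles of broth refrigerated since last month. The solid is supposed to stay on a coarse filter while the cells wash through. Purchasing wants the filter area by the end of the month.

Ordinarily I would seed the reactor for bigger crystals and size the filter from whatever broth was available, but both choices could leave me measuring an avoidable clog. Seeds can worsen this broth's filtration even while removing supersaturation, with no titer gain and no escape from the respiration dip. Those bottles are also far beyond two days old, so they will filter misleadingly badly.

I need a new, unseeded 1 L run. I will feed ferulic acid at about 5 mM/h with 10% excess tyramine, allow spontaneous nucleation and wait through the temporary CO2 drop. On harvest day I will time filtration through 16–40 µm glass and check losses.

At equal vacuum and broth volume per area, my first estimate is required area = test area × 10 L / test volume. I will add a margin, confirm it at scale and schedule same-day filtration.

The seeding evidence is slight. If my run clogs, I can test seeds against an unseeded control, scoring filtration time and recovery.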